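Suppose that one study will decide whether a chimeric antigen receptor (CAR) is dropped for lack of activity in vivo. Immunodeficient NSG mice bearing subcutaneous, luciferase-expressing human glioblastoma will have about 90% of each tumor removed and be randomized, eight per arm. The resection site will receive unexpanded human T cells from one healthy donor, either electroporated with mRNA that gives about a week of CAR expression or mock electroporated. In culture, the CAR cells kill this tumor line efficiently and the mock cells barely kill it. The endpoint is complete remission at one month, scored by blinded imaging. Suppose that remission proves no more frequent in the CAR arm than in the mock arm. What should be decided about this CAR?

Equal remission rates could mean that neither arm responded or that both did, and those have very different implications. A week of CAR expression might seem too brief, but the cells are placed directly on a small residual tumor and can kill within hours, so that is a reasonable test of this product. Uneven surgery adds noise, but randomization keeps it from systematically favoring either arm.

Eight mice per arm is limiting. With no control remissions, a two-sided Fisher test needs five CAR remissions to reach significance. That is tolerable when screening for a large effect, provided the mock arm really does stay near zero.

I am not sure that it will. The donor is unrelated to the tumor, and both cell preparations keep their native T cell receptors. Roughly 1 to 10% of T cells recognize mismatched HLA. Unexpanded cells retain that repertoire and plenty of proliferative capacity, but need days of activation and division before they kill appreciably, so a short culture assay would miss them. NSG mice let human T cells engraft and expand for weeks, and only a tenth of the tumor remains to be cleared. After the first week, the arms carry essentially the same cells, with three more weeks to reject a foreign graft. The CAR could therefore clear tumors early while the mock cells catch up by the endpoint. Without mice spared T cells, I could not distinguish that from cure by surgery.

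I would not drop the CAR on equal remission alone, because donor rejection of the tumor is a substantial risk, though far from certain. I would add a resection plus vehicle arm and image all arms repeatedly, starting in the first week. If tumors persist in both T cell arms with no early CAR advantage, dropping it is justified. If both arms remit while vehicle mice relapse, the one-month endpoint has not tested the CAR, and the decision should rest on the early tumor signal.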